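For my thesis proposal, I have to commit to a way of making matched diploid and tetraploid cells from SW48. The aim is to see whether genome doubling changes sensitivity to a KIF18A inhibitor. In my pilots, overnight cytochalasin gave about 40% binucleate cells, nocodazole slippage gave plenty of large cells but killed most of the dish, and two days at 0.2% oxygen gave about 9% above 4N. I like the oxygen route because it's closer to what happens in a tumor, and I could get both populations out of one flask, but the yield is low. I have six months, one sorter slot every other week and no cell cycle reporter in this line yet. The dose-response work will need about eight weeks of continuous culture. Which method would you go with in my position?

I'd go with cytochalasin. It has your best usable yield, and hypoxia could leave lasting changes in both populations, including diploids that later double and blur your comparison.

1. Treat for 16 to 18 hours at your pilot dose, wash thoroughly and allow a day or two of recovery.
2. Stain with Hoechst 33342, around 5 µg/mL for 30 minutes, and sort 2N and near-8N singlets from the same flask. Avoiding 4N, which includes diploid G2 cells, means you don't need a reporter.
3. Deposit single cells in 50% conditioned medium, using five to ten plates for tetraploids and two for diploids. Reserve the next sorter slot for a repeat.
4. Expand for six to eight weeks, verify by flow and chromosome counts, and bank at least three clones of each ploidy.
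5. Run five-day dose responses alongside untreated parental cells, using growth rate corrected metrics. Check ploidy fortnightly and return to frozen stocks if it drifts.

That takes about five months, leaving one spare. If SW48 clones poorly, use bulk populations enriched over two or three sorts. Nocodazole is only worth revisiting for confirmation by a second method, since that much death selects for unusual survivors.

Keep oxygen as a secondary aim for tumor relevance, with its own ploidy checks and a never-hypoxic diploid control.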